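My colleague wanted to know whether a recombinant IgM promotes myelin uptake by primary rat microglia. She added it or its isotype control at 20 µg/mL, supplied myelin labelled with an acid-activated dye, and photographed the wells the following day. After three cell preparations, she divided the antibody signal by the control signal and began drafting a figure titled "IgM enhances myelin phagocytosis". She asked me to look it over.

Repeat the experiment with vehicle wells, containing cells, myelin and buffer, on every plate, and judge enhancement against them. An isotype IgM can suppress a day's uptake, and this may be pronounced in primary microglia. Her ratio cannot distinguish a rise with the antibody from a fall with the control. Losing a third of the control signal would make an ineffective antibody appear 1.5-fold active, however often she replicated it.

For the repeat, she should remove preservatives and bring all treatments into the same buffer. The medium needs complement, which 0.5% serum without heat inactivation supplies. If space allows, she should run both IgMs at 80 as well as 20 µg/mL. Photographs every two hours for 24 hours will let her integrate the background-subtracted signal.

Each of at least three preparations then yields three ratios: antibody/vehicle, isotype/vehicle and antibody/isotype. She should calculate confidence intervals from their logarithms, transform back and show all three. With the added dose, she should also test whether each IgM's vehicle-normalized slope differs from zero.

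Her title stands only if the antibody/vehicle interval is entirely above 1. The effect is specific if antibody/isotype meets the same standard. If only her original ratio passes, enhancement remains unproven, and isotype/vehicle reveals whether suppression accounts for it.

To corroborate an increase, she should check that Fc blockade reduces it and that it is lost with unrelated membranes. Lysate CNPase offers a second readout, but needs both controls, since an isotype that looks harmless at two hours may suppress later fluorescence. Cytochalasin D blocks ordinary uptake too, so it verifies only that the cargo is internalized.

Her control may prove neutral, as the evidence for suppression is confined to one reagent in one laboratory. The vehicle wells will tell her, and any departure calls for a second nonbinding IgM.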